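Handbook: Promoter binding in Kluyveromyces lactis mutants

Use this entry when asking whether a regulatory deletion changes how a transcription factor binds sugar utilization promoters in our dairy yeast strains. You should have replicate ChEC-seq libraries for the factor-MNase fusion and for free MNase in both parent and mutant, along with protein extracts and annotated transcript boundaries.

1. Blot both proteins and overlay the depth-scaled control tracks. A deletion can change free MNase's expression or cutting, so dividing by it can invent binding differences. If either check differs between genotypes, continue below.
2. Sum the 500 bp upstream of each start site by strand (U) and the 500 bp centered on that gene's transcription end site (T). Accessible, unbound ends record background under the same digestion.
3. Convert to counts per million, average concordant replicates, and exclude low T values, which make ratios unstable.
4. Compute E = log2(U/T), then mutant minus parent. This is the key step, because each strain supplies its own reference.
5. Score free MNase separately, as a negative control only. Expect low, matching values, since a shift as large as the fusion's undermines a binding interpretation.
6. Compare predefined gene sets and confirm by ChIP, because evidence for this approach is limited. Losses from a less abundant fusion remain ambiguous.

Do not use this procedure if the factor binds gene ends or the deletion selectively changes their accessibility.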